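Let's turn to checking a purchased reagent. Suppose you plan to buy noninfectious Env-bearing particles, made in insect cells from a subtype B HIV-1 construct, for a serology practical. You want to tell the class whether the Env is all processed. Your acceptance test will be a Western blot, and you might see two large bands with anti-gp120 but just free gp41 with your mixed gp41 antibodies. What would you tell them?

Don't announce that both are gp120. With REJO particles from 293T cells, a gp41 cocktail stains free gp41 brightly and misses the doublet, yet the gp41 antibody 2F5 faintly stains the upper band. That isn't established for your reagent, but start there. If the epitope is present, probe a companion blot with 2F5 at 2 µg/ml. Check both gp41 probes against Env-free particles and gp160 matched to your upper band's anti-gp120 signal. If only 2F5 detects standard and band, similarly and specifically, tell the class that precursor is probably present.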